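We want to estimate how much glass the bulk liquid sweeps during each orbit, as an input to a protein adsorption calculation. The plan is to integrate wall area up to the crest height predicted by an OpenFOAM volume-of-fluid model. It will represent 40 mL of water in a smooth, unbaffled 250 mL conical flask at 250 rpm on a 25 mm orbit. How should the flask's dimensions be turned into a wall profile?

Swept area depends on crest height, which depends on wall shape. A base arc of radius r, turned through θ, reaches height r(1 − cos θ) and radius R − r(1 − sin θ), where R is the maximum inner radius.

Stopping at 90° leaves a kink against the cone. In your system, this lowers crest and tail, by about 15 mm at worst, so the area comes out too small. Matching slopes removes most of the height error and requires θ = 90° + α, with α the cone's angle from vertical.

Therefore start the cone at height r(1 + sin α) and radius R − r(1 − cos α), then integrate.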